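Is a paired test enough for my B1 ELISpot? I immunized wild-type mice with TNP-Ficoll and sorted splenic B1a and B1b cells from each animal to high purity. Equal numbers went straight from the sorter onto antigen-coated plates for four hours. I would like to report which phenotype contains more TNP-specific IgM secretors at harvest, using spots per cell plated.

Yes, compare spots per cell plated, pairing the two fractions by mouse. Sort labels can mislead when cells spend weeks in lymphocyte-deficient hosts, where animals given B1a cells may end up carrying B1b cells too. Reports of that are inconsistent, so if you ever do transfers, check by counting both subsets in each host and plotting IgM against each. Your cells were assayed immediately for four hours, leaving no opportunity for a contaminant to take over. The spots reflect the phenotypes at harvest, which is exactly what you asked about.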